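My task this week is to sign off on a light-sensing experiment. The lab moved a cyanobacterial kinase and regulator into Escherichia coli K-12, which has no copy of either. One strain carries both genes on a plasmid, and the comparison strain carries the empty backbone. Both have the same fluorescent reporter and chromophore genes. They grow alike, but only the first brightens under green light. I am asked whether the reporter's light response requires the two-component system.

These readings arise because light changes the kinase's activity, the kinase phosphorylates its regulator, and the regulator drives the reporter. A strain can fail to respond because that chain is missing. If it lacks just one component, however, the remaining protein might also be causing trouble through other phosphate donors or targets. That is why matching single knockouts, even when complemented, would send me looking for a strain without both genes.

Here the comparison strain has neither gene to begin with. The host supplies no copy and the backbone adds none, so an abandoned partner cannot explain its flat signal. I am already comparing the complete system with its complete absence.

I will do the usual analysis. I will subtract the blanks, divide fluorescence by cell density, and calculate the ratio of lit to unlit signal for each independent culture. Then I will compare those ratios between strains, with a confidence interval. If the difference holds, I will sign off that this reporter's light response requires the system in this host under our illumination conditions.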